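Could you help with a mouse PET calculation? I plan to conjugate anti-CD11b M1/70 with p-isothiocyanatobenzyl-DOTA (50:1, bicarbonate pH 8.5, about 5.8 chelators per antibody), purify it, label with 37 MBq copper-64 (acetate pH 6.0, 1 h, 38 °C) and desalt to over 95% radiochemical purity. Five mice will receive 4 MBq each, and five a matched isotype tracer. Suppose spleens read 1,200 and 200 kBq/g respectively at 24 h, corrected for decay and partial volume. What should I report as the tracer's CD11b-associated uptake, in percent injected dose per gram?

Each mouse receives 4,000 kBq, so the anti-CD11b spleen value is 1,200/4,000 × 100 = 30 %ID/g, and the isotype value is 200/4,000 × 100 = 5 %ID/g. With the readings corrected to injection time, no further decay factor is needed.

Attaching about 5.8 chelators could modify lysines near the binding sites and lower immunoreactivity, which radiochemical purity would not reveal. However, sixfold uptake over a matched isotype argues strongly against serious inactivation. Any partial loss is also already reflected in this tracer's measured uptake, so it calls for no correction.

The isotype is an approximate measure of blood pool, Fc-mediated uptake and released copper, because binding to CD11b can clear the targeted antibody from blood faster. That could make the subtraction slightly conservative, but the entire background is only 5 %ID/g, so it would not change the interpretation.

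Report CD11b-associated splenic uptake as 25 %ID/g at 24 h, defined as total uptake (30 %ID/g) minus isotype uptake (5 %ID/g). Give the injected antibody mass alongside it, since splenic uptake depends on protein dose.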